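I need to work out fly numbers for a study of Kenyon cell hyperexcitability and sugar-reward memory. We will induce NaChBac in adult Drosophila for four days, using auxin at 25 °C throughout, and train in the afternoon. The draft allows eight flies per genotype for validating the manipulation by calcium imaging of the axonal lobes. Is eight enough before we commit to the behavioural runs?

Heat induction can leave flies too sluggish for a learning assay, but we use auxin at a constant temperature.

What bothers me is that the validation records an end product without showing how it was made. If a second mechanism can supply that product, losing the first goes unnoticed, however many replicates I collect. I remember that a mutant fragment of the protein Alix still pulls down its partner after one of their two contacts is broken, because the other holds.

For me the broken contact would be spiking, and the surviving one is probably calcium entry during slow NaChBac depolarisations. More flies would only make me more confident that barely firing cells were fine. By day four, Kenyon cell axons and dendrites respond normally even though spikes are nearly eliminated.

I will budget instead for about ten in vivo whole-cell recordings per group on day four, with auxin-fed, channel-free controls. Each cell gets one-second steps from −40 to +100 pA, and I count only fast, narrow spikes. If patching falls through, I will image cell bodies, non-responders included. I expect suppression, in which case we must choose and validate another manipulation before booking the behaviour.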